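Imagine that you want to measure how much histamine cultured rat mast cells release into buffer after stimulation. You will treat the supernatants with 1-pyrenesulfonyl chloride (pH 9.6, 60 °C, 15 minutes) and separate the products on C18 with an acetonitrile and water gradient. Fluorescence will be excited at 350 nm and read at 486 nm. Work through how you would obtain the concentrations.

**1. What does an analyst miss by looking for one histamine peak?**

Fully labelled histamine appears here as three peaks, far apart, all with the doubly labelled mass. Two would be mistaken for impurities or unfinished labelling. Putrescine, cadaverine, spermidine and spermine each appear only once.

**2. How do you find the right peaks?**

Inject histamine by itself at two concentrations, plus a reagent blank, and view the full gradient. Select peaks that rise with concentration and are not in the blank, then confirm [M+H]+ at m/z 640–641. Inject cadaverine too, because it elutes just before the last histamine peak, and aim for a resolution of at least 1.5.

**3. Which area goes into the calibration?**

Begin with all three added together. This gives a linear curve, though its superiority to one peak is unproven, and unequal responses combined with shifting proportions could bias it. Check linearity and repeatability, and compare the proportions in standards and spiked supernatant. If these hold up, calculate release using summed areas for both standards and samples.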